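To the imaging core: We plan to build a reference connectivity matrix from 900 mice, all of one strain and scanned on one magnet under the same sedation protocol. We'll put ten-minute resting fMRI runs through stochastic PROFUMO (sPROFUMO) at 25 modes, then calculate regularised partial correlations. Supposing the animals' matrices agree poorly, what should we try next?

Reply: Most people would blame differences in acquisition, but you have a single magnet and protocol. I would turn to the quantity you supply to the analysis instead of measuring, the number of modes.

Any mistake in a supplied quantity resurfaces in the estimated ones. Microscopists meet this when they infer protein association from a tag's shortened fluorescence lifetime. A mutation can shift the baseline lifetime, for unknown reasons, and borrowing the wild-type baseline turns that shift into an apparent change in association.

Your assumption is that 25 time courses describe the brain. If distinct signals have to share one, false connections may appear, differently in each mouse, and you could abandon a perfectly usable cohort.

So try more modes, tempting though fewer will seem. With large human samples, sPROFUMO connectivity is sparser and agrees much better between subjects at 100–150 modes than at 25, even from brief scans. The likely reason is that subcomponents gain overlapping modes of their own while the broad networks remain. I can't promise this in mice. Refit at 100 and 150, and first count how many modes are neither empty nor artefactual, both in the group and in individuals. Classic PROFUMO can prune a fit to roughly 40, and the stochastic version is no guarantee against that. Then correlate the animals' matrices within each fit to see whether agreement improves.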